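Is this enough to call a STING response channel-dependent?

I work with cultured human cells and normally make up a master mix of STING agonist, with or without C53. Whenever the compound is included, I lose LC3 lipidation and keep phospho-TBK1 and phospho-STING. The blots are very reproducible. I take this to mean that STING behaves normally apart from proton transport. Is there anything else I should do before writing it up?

Yes, change when the C53 goes in. Mixed with cGAMP or diABZI, it can stall STING in puncta short of the Golgi. Both proteins still get phosphorylated, so those bands cannot vouch for trafficking, and the stall alone could eliminate lipidation. This has been seen in few cell lines and labs disagree, so image your own co-treated cells.

1. Fix cells 0, 30, 60, 90 and 120 minutes after agonist alone. Stain STING, LC3 and GM130. Skip TGN46, which leaves the Golgi upon STING activation.
2. Divide Golgi-overlapping STING intensity by total STING intensity in each cell. Pick the peak that precedes LC3 puncta.
3. Stimulate fresh cells, add C53 at that time and leave it on. Don't wait two hours, because lipidation will have saturated and won't reverse.
4. Lyse two hours after stimulation, alongside agonist-only, C53-only and master-mix controls.
5. Confirm by confocal microscopy that STING reaches and leaves the Golgi despite delayed C53.

If lipidation still disappears with trafficking intact, you have pharmacological support for channel dependence, though other drug effects remain possible.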